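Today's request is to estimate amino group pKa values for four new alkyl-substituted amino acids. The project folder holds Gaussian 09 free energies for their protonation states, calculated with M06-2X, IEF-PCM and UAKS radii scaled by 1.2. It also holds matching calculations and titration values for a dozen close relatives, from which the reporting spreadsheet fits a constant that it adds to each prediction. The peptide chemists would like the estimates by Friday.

Do these energies need redoing? I would worry if I were reporting unfitted values against computed water and hydronium. In that setting, IEF-PCM with UAKS cavities can sit about two units high, and D-PCM with explicit escaped-charge compensation helps, apparently by reducing that shared bias.

Here, though, the spreadsheet fits a constant to measured relatives. Any common upward shift goes into that constant, and once an offset is fitted, IEF-PCM can do as well or better. I will use the existing energies.

First I'll confirm that the new compounds and the references share the same basis, cavity and thermal treatment. I'll calculate raw values from pKa = ΔG/1.364 − 1.74 for proton transfer to water, with ΔG in kcal/mol at 298 K and 1 M standard states. Then I'll average measured minus calculated pKa over the reference amino groups and add that amount to the four predictions.

To estimate uncertainty, I'll leave out each reference in turn and predict it from the rest. The chemists will get calibrated IEF-PCM values with that scatter attached.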